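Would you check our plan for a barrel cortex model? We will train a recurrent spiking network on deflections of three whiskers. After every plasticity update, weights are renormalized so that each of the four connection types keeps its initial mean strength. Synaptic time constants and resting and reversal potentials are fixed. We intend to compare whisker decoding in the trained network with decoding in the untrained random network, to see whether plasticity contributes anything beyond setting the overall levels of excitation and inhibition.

Your untrained network is the right baseline. An additional control is needed when training shifts the excitation/inhibition balance. In simple classification models where plasticity strengthens inhibition, a random network set to the final balance captures nearly all of the improvement, which makes an ordinary before-and-after comparison misleading.

Your renormalization prevents that shift. Every connection type ends with the mean strength it started with, so the initial network already has the trained network's balance. Rescaling its inhibition would mean multiplying by one.

Go ahead as planned:

1. Save the initial random network and keep its plasticity off.
2. Give it and the trained network identical whisker inputs.
3. Fit a separate readout to each and score responses withheld from fitting.
4. Repeat across several seeds and report the accuracy difference with its variation.

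If the trained network reliably does better, report that plasticity improves whisker decoding beyond what mean excitatory and inhibitory strengths provide. Use the baseline you already have.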